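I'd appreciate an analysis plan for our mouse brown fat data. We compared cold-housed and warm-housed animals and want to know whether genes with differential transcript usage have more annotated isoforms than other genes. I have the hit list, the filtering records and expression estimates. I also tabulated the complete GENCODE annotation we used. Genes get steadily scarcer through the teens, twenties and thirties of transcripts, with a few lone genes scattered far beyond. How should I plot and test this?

Use the counts as they stand, including the highest ones. Special handling is needed when an annotation seems to limit transcripts per gene, which shows up as an abrupt ending, often with many genes sharing the maximum. That value would then mean "this number or above". Your complete table tapers to isolated large counts, so there is no such ceiling to work around.

1. Join the transcript counts to your results by gene ID. Make sure each transcript is counted once and that the release matches the one used for quantification.

2. Build the comparison group from genes that survived the same filters and were tested for differential usage but were not significant. This is the choice that matters most here. A gene with one isoform could never have been a hit, so comparing against the whole genome would make your list look rich by construction.

3. Draw both distributions as proportions over their full range. A logarithmic count axis will help if the long tail squeezes most genes into one corner. Each value can carry its ordinary label.

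4. Give the number of genes, the mean and the median for each group, using all its members. The median is a useful companion because a few very large counts can pull on the mean.

5. Divide the genes into bands of similar expression. Well-expressed genes offer more power to detect usage changes and often have more annotated transcripts, so expression could otherwise create an association.

6. Calculate the Wilcoxon rank-sum statistic, repeatedly shuffle the hit labels within each band, and compare the observed statistic with the shuffled ones. A single test on all eligible genes is enough.

Phrase the conclusion in terms of annotated isoforms. The catalogue draws on many tissues and does not tell you how many forms each gene produces in brown fat.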